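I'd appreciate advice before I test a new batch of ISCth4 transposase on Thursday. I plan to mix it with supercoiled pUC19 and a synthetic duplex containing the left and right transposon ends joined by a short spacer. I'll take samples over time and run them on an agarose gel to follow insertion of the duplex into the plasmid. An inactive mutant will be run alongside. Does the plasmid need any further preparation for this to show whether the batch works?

Your plasmid can go in as it is. Supercoiled DNA can make ISCth4 look inactive when it is the donor whose two ends must be joined, and that assay calls for cutting first. Your duplex already contains the joined ends, so you are measuring integration, with pUC19 as the target. ISCth4 inserts preformed junctions much faster into supercoiled target than into linear target, and a digest would only weaken your signal. Keep the pUC19 supercoiled, run the time course as planned, and judge product formation against the mutant.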